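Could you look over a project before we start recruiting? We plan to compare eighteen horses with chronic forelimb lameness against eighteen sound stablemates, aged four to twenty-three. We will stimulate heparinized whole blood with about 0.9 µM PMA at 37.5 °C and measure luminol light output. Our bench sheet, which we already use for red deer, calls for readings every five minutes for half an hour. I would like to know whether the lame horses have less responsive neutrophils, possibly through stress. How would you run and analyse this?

The detail that matters is that your half-hour schedule was written for deer. Their blood peaks at about 10–15 minutes, but horse blood under your conditions peaks at around 50–60. You would stop while the light was still climbing, underestimate both peak and total output, and be unable to distinguish a slow horse from a weak responder. I would proceed as follows.

1. Begin each assay within 30 minutes of venepuncture, and get a neutrophil count on that same sample.

2. Mix 90 µl of 10⁻⁴ M luminol with 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA. Prepare a second tube with buffer in place of PMA.

3. Hold both in darkness at 37.5 °C, and measure every 5 minutes for at least 90 minutes. This is the essential change to your sheet.

4. Try a few horses before fixing the schedule. The evidence for the late peak is narrow, and the delay may owe something to the protocol as well as the species. If a maximum falls in the last few readings, keep going longer. Recheck whenever you alter species, PMA concentration or temperature, and do not assume the timing transfers to isolated cells or another stimulant.

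5. Divide every reading by the horse's neutrophil count, since more cells give more light.

6. Specify your primary analysis now. Fit the corrected curves with a mixed model containing group, time and their interaction, a random intercept per horse and autoregressive errors. Use AIC or BIC to decide whether to include age, as output per cell seems to increase in older animals.

7. Give peak height and area under the curve as secondary results, remembering that they carry much the same information.

Be cautious about attributing any difference to stress. That link is still preliminary, and gastric ulcers can accompany lameness, so record ulcer status and measure cortisol if you can.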